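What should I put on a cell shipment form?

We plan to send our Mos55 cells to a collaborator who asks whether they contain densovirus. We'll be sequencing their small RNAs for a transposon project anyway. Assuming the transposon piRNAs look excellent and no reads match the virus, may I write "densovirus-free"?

Your only evidence would be missing small RNAs, and Mos55 is precisely where those can mislead. A stock can be densovirus-positive by RT-PCR with no detectable viral reads, even though another yields plenty. Excellent transposon piRNAs merely validate the library.

Run RT-PCR on DNase-treated RNA from the culture you're shipping, targeting two viral regions and a host gene, with known-positive, no-template and no-reverse-transcriptase controls. Declare a confirmed positive infected, and a controlled negative "virus not detected." Until then, put "undetermined; no viral small RNAs detected" on the form.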